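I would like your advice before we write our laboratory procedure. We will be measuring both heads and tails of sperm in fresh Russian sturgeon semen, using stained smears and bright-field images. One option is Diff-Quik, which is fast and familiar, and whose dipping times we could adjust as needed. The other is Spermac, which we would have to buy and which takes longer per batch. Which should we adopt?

Adopt Spermac, and follow its protocol from beginning to end. It gives clear, measurable heads and tails in this material.

Adjusting Diff-Quik won't get you both. The standard schedule of 15 seconds in fixative, 10 in solution I and 5 in solution II swells the heads without showing tails clearly. Extending every step to a minute swells them markedly for only faint tail staining. Cutting every step to five seconds avoids visible swelling, but you can then hardly see the tails. Swollen heads measure too large however consistently you work.

Write these steps into your procedure:

1. Place the smear in the Spermac fixative for 5 minutes.
2. Let it air-dry for 15 minutes at 37 °C.
3. Stain in solution A for 1 minute and wash in tap water.
4. Repeat that stain and wash with B, and then with C.
5. Let the slide air-dry before imaging.

Don't trim the early steps to save time. The good result belongs to the complete procedure, whose fixation, drying and washing all differ from those of the quicker methods.

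Before routine use, check your dimensions, because fixation may shrink the cells a little. Take three portions of one semen sample. Stain one with Diff-Quik and one with Spermac, and mount the third unstained and unactivated for phase contrast. Have someone code the images, then measure about 30 heads and tails per preparation. Heads larger than the unstained ones point to swelling, and smaller ones to shrinkage. Shorter tails suggest tips that are broken or unseen. Minor differences may come from drying or phase halos. Repeat this comparison if you move to thawed semen or another species.

You can keep five-second Diff-Quik for a quick look at heads, but order Spermac for the measurements.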